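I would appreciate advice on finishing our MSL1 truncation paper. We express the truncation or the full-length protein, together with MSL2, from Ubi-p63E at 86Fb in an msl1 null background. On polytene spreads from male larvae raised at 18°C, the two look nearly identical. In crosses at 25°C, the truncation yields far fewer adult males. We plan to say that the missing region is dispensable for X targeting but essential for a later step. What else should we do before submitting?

Your claim requires normal targeting and poor survival under the same conditions, and you have not yet shown that. It is natural to treat a constitutive promoter as a fixed dose, or to expect less in the cold as with GAL4/UAS. However, MSL1 and MSL2 driven this way can be more abundant at 18°C. Your spread larvae may have enough extra protein to conceal weak targeting. That expectation rests on females of one genotype, with no established effect size, so test it in your males.

1. Set up both constructs at both temperatures, with identical copy numbers and several independent rearings.
2. Collect salivary glands from male wandering larvae, matching developmental stage because growth is slower in the cold. Collect whole male larvae too, before the truncation animals begin dying, to accompany the survival assay.
3. Blot for MSL1, using an epitope the truncation retains, and for MSL2. Extra MSL1 raises MSL2, so the partner may not buffer anything. Include wild-type males, since two Ubi-driven copies can already supply roughly three times the normal MSL1.
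4. Quantify against twofold dilutions. For each construct and protein, calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R entirely above zero supports an increase, whereas R near one argues against a dosage explanation.
5. Above all, score spreads and survival at a shared temperature. Make spreads at 25°C even if they are less attractive, and ideally count males at 18°C as well.
6. Only if the mechanism matters, measure transgene RNA, test an unrelated reporter with the same promoter and site, and repeat the blot without the MSL2 transgene.

If targeting stays normal at 25°C while males die, your interpretation is supported. If it deteriorates only for the truncation, you cannot call the region dispensable.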